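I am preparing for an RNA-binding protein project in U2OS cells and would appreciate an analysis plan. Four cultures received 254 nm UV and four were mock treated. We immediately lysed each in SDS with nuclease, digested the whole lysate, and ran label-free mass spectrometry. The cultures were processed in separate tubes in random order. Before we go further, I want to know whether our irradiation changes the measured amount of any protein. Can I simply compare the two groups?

You digested whole lysates, so these measurements involve no selection for RNA-protein complexes. Separate controls become misleading when an interphase is collected, because crosslinked complexes increase the recovery of free protein there. That setting calls for pooling isotope-labeled cells before extraction and confirming binding by an RNase-dependent gel shift. Your samples never passed through that step, and the ordinary two-group comparison answers your question.

1. Search all eight runs together, controlling peptide and protein false discovery rates at 1%. Remove decoys and common contaminants.

2. Inspect identification counts, total intensity, missed cleavages, and replicate correlations. Use a principal component plot to look for failed preparations or drift with run order.

3. Keep proteins quantified in at least three cultures per group. List those seen in only one group separately, so that imputed values do not create fold changes.

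4. Take log2 intensities and align the sample medians. This assumes that most proteins are unchanged, which is reasonable with immediate lysis.

5. Fit a linear model for each protein with treatment as the predictor, adding culture day if the dishes were paired. Use moderated t-tests, such as those in limma, and apply the Benjamini-Hochberg correction.

6. Report fold changes with confidence intervals. Decide beforehand what size of change would matter, for example 1.5-fold, and flag proteins that exceed it at a 5% false discovery rate. Describe a protein as stable only if its interval lies within those bounds.

7. Review the peptides behind each hit. Agreement across peptides supports a change in the amount recovered, whereas the loss of a single peptide may reflect a UV-induced modification.

You can go ahead with the data you have, without relabeling or repeating the cultures. Report the results as differences in measured protein abundance after irradiation.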